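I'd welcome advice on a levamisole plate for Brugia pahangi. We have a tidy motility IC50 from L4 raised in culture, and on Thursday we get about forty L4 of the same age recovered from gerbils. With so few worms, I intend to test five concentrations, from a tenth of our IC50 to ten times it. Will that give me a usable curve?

It could stop too low. In heartworm, culture yields motile but stunted larvae that can be far more drug-sensitive than host-reared ones. That evidence is limited and supplies no multiplier for Brugia, so measure your own shift.

Test matched vehicle and 1, 10, 30, 100, 300 and 1,000 times your cultured IC50, dropping any dose that precipitates or alters the medium's pH. Run cultured worms in parallel, comparing length and moulting. If immotility never reaches half, report the IC50 as above your highest usable concentration.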